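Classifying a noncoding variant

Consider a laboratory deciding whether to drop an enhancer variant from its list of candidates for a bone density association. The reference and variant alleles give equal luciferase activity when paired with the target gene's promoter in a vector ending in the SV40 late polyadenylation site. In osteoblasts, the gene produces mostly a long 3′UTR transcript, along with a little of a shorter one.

Retest both alleles with the gene's proximal polyadenylation site, using about 100 base pairs in place of SV40. An enhancer can increase mature mRNA by assisting cleavage at a weak site, and a variant that damages this ability looks harmless when SV40 processes nearly every transcript.

For each site, divide each allele's normalized activity by an enhancerless control. An allelic difference confined to the proximal site suggests altered processing. Because the mechanism has limited support, check read-through, and compare isoform ratios and total mRNA in edited cells, resting and stimulated, before classifying the variant.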